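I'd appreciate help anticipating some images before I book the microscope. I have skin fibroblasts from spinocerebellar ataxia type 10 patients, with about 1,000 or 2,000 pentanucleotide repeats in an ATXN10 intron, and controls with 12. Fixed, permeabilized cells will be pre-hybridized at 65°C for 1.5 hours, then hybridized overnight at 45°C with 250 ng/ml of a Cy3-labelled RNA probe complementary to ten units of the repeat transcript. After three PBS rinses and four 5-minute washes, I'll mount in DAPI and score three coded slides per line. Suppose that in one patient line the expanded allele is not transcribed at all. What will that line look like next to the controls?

I start with what makes a focus visible. A transcript with 1,000 to 2,000 repeats can hold up to roughly 100 to 200 copies of a ten-unit probe, whereas a normal 12-repeat transcript holds about one. If the expanded allele is silent, only the normal allele supplies RNA, and that is too dim to form a bright spot.

The expansion is still in the genome, though, so I wonder whether the probe could light up the DNA. That would require a substantial part of the tract to open and stay accessible. The repeat is AT-rich, which makes the 65°C step worth considering, especially if the buffer contains a lot of formamide. However, DNA FISH on fixed chromatin usually needs deliberate denaturation at roughly 75 to 85°C in formamide, with probe applied promptly. Here the heating is milder, precedes probe addition, and leaves neighbouring strands free to reanneal on cooling. A silent allele also forms no transcription-driven R-loops. I think DNA signal is unlikely, and it would give just one nuclear dot, or two after replication, rather than multiple aggregates.

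Could the probe stick to other things? PBS washes are not very stringent, so I would allow for haze or occasional specks. But this background would have to be selective for patient cells to mislead me, and nothing about a silent expansion suggests that it would be.

I therefore expect that line to look like the controls, with DAPI-stained nuclei, faint diffuse Cy3 and essentially no bright foci. Lines that transcribe the expansion should show discrete foci, mainly nuclear and possibly also cytoplasmic. I would image one in the same session at identical settings to show that the hybridization worked. If a lone nuclear dot did recur in the silent line, I would check whether it survives RNase treatment before hybridization.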